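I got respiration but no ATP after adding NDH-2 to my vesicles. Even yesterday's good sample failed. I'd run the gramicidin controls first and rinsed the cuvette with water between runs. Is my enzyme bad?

Your enzyme is probably fine. Gramicidin carryover is much likelier, because it sticks to cuvettes, stir bars and syringes through water rinses. Traces collapse the proton gradient while respiration continues, which would also explain yesterday's sample failing.

Work through these in order:

1. Run an untouched aliquot of yesterday's vesicles in a new cuvette, with fresh buffer and a stir bar that has never met gramicidin. If ATP returns, repeat with the NDH-2 sample.
2. If both still fail, spike in a known amount of ATP. No signal means the detection reagents need replacing. If the spike reads normally, check ADP, phosphate and magnesium, then make fresh vesicles, since yesterday's may have aged or been contaminated.
3. If only the NDH-2 sample fails, add the same volume of its storage buffer to working vesicles. Detergent in the stock can uncouple them, so use less enzyme or lower its detergent content. NDH-2 pumps no protons itself, so also confirm that an inhibitor of your terminal oxidase stops the respiration.

To rescue a glass or quartz cuvette, wash it several times with ethanol, then with cuvette cleaner and plenty of water, and check it with a good sample. Discard contaminated plastic. From now on, run gramicidin controls last, with their own cuvette and stir bar.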